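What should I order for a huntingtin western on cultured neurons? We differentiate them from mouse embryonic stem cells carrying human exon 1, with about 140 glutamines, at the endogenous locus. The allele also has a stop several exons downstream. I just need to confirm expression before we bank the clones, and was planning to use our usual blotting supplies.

Order mEM48 and nitrocellulose. The tempting polyglutamine antibody, 1C2, can leave short endogenous huntingtin undetected, while mEM48 picks up both soluble and aggregated material. PVDF risks losing your fragment.

Also get an exon 1 lysate with a comparable repeat to mark the position. Even with your downstream stop, the product may be exon 1-sized, appearing at about 50 kDa on a Tris-glycine gradient but nearer 100 kDa on Tris-acetate.

This advice comes from mouse brain, and success varies between labs, so validate it with positive lysate and wild-type neurons before discarding any clones.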